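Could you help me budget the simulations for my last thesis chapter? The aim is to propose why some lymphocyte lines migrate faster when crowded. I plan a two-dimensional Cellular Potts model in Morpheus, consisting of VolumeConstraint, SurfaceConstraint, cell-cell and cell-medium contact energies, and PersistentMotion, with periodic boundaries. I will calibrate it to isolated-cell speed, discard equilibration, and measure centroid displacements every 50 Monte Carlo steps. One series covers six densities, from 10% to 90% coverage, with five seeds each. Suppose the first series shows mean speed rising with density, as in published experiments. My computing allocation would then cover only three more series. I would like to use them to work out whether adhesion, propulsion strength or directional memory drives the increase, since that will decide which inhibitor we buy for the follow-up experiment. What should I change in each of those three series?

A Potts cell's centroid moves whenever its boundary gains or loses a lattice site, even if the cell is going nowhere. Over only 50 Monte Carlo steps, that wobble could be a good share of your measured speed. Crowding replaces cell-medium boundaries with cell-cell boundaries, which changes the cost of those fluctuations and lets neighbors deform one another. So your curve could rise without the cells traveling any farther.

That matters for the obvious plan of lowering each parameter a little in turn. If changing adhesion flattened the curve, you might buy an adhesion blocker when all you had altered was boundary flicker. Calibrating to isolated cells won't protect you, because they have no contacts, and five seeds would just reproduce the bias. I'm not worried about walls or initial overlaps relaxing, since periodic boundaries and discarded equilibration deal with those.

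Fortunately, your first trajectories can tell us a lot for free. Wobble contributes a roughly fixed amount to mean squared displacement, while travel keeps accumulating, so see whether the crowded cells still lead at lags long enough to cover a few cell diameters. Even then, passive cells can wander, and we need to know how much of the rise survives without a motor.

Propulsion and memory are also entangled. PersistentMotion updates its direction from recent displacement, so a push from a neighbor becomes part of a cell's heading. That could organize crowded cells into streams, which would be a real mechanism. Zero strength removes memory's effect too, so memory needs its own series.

Yet even sustained travel could be spurious. How would a cell get past its neighbors at 90% coverage? It might join a stream, but nothing you listed forces its lattice sites to remain joined, so it might also come apart and filter between them. Its centroid would then cover real distance and pass the test at long lags. I can't tell whether your parameters allow this, but it needs settling before any mechanism does.

View the dense runs with each cell colored separately, and count how many cells are in pieces, allowing for wrapping at the boundaries. For the first additional series, add ConnectivityConstraint and hold everything else fixed. Because it rejects some moves, verify that isolated speed is still reasonable.

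Only if intact cells still speed up at long lags would I go on to neutral adhesion in the second series and shorter memory in the third, keeping the constraint and leaving propulsion strength untested. Otherwise, use those two series to revise the model, and postpone buying the inhibitor.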